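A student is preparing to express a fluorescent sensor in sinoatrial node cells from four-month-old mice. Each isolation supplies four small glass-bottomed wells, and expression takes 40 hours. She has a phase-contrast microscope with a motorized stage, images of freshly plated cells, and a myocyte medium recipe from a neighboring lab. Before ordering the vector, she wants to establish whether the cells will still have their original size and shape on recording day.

The customary approach is to add 10 mM butanedione monoxime (BDM) and measure some healthy-looking cells. Its flaw is that cells are selected for the very property being tested.

Let a fraction f of cells be spindles of mean length S, and the remainder be rounded cells of mean length R. The population mean is

L = fS + (1 − f)R.

Measuring only spindles estimates S and reveals nothing about f. Picking the finest spindles also overestimates S. Thus L can fall while the photographs look unchanged. This is what to expect from BDM: contraction stops, yet by 40 hours cells shorten and round as in unsupplemented medium, with a few exceptions.

The procedure follows from the equation.

1. Both length and f need protecting, so use 20 µM (S)-nitro-blebbistatin. About 6.5 µM blebbistatin holds length, but lets f slip slightly and fluoresces enough to disturb FRET.
2. Starting values vary, so share each isolation among those two drugs, BDM and no drug. Plate on laminin with the supplement and 10% serum. After four hours at 37°C, go serum-free, retaining the supplement and adding any vector.
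3. Sampling must ignore appearance, so image wide fields at random coordinates at 0 and 40 hours.
4. Estimate 100f as 100 × elongated cells / all cells. Detached cells vanish from this ratio, so track cells per field too.
5. Report midline length alongside it, specifying S or L, on axes starting at zero.
6. Estimate the decline and scatter from about three isolations, then size the experiment to detect a fall in BDM.

Shape does not establish function. After washout, compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 with fresh cells.

The algebra is general, but the drug ranking rests on thin evidence and laboratories report differing outcomes. Confirm it in your own wells.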